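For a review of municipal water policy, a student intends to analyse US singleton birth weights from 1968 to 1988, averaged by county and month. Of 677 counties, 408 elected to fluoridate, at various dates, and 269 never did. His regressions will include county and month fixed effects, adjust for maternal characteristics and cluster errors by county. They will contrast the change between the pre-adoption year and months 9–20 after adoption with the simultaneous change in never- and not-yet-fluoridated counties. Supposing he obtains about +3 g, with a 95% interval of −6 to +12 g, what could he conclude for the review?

Start with what the fetus experiences. Fluoride from its mother's drinking water reaches her blood within an hour or so and crosses the placenta, so exposure follows the supply promptly. A baby born 9–20 months after adoption has spent essentially its whole gestation under the new policy, including the late months of greatest weight gain. His window therefore captures the pregnancies he wants.

You might worry that adopting counties were already on a different path, perhaps through improving prenatal care. Fixed effects would not remove that. But to hide even a 20 g loss, those counties would need to gain over 20 g on their comparators in about two years, repeatedly around different adoption dates, and after maternal adjustment. National mean birth weight was drifting by only a few grams a year, roughly, and differences between groups of counties should be smaller still. Such drift could nudge his estimate but is unlikely to conceal a meaningful effect. A pre-adoption plot would document this.

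The fetus also receives extra fluoride only if its mother uses the treated supply. His estimate thus describes county adoption. If, for illustration, coverage rose by a third, the interval per newly exposed pregnancy would be roughly −18 to +36 g, which is still small.

He can conclude that adopting fluoridation had no detectable short-term effect on county mean singleton birth weight, and that the data weigh against average losses above about 6 g or gains above 12 g. Against a typical 3,400 g baby, that is an informative null result. It does not address other outcomes or higher fluoride concentrations.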